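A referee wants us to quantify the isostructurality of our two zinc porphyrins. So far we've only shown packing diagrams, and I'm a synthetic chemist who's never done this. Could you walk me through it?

I would report a packing overlay from Mercury, backed by a unit cell comparison. That usually satisfies a referee, and takes an afternoon with your two CIFs.

First check that the space groups and numbers of independent molecules match, and that both cells use the same setting. Note the collection temperatures, since thermal expansion alone can change the volume by a few percent.

- Open Crystal Packing Similarity in Mercury's CSD-Materials menu and load both structures. This needs a licence, which your crystallographer may have.
- Start with the default cluster of 15 molecules and tolerances of 20% and 20°.
- Allow molecular differences, and ignore hydrogen positions and each atom's hydrogen and bond counts. Otherwise, different substituents can prevent a match.
- Record the number of matched molecules and the root mean square deviation (RMSD), and save the overlay for the supporting information.

Repeat with 30 molecules and check that the overlay extends beyond a double layer, because flat molecules like porphyrins can match 15/15 within layers that stack differently. A 30/30 match with an RMSD of a few tenths of an ångström is strong evidence, although there is no universal cutoff. If only some match, see whether they form a stack or sheet, and claim just that shared motif. If the comparison fails unexpectedly, retry on copies with solvent and minor disorder components removed.

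For the cells, calculate Kálmán's similarity index, Π = |(a + b + c)/(a′ + b′ + c′) − 1|, using orthogonalised cell lengths with the larger sum on top. Values near zero mean similar cells.

Without a Mercury licence, the free program CrystalCMP is a good alternative. XPac is useful as a cross-check or when similarity is partial, as it identifies whether it extends in one, two or three dimensions. It can report three-dimensional similarity from alternate molecules alone, so check that its match includes every molecule.

Your manuscript could then say: "Compounds 1 and 2 are isostructural, with 30 of 30 molecules matching at an RMSD of [x] Å (Mercury, tolerances 20% and 20°) and a cell similarity index of [y]."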